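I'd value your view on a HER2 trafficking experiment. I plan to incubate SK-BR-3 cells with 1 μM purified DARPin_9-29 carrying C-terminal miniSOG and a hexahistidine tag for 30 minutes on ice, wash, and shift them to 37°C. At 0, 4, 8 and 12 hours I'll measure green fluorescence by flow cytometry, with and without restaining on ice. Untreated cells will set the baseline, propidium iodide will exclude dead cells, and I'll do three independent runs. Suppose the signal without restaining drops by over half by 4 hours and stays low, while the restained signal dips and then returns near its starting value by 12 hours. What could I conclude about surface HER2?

Your two readouts need separating. Flow cytometry sees internal as well as surface fluorescence, so uptake alone wouldn't halve the signal. The probe must dissociate, be degraded, lose its flavin or be quenched. Restaining should refill vacated receptors at 1 μM, so simple dissociation cannot explain the restained dip.

The label also does more than glow. MiniSOG is a photosensitiser, generating reactive oxygen right beside HER2 under blue light. It could damage the receptor or alter trafficking in cells that still exclude propidium iodide. The cytometer's flash comes too late to affect trafficking, and dim room light should do little, but prolonged bright lighting or microscope inspection could matter. Keep the samples dark.

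Chilling, rewarming and binding this particular fusion could themselves shift HER2. Cold effects should fade well before four hours, but the probe remains attached, so you cannot assume it is a passive observer. Mock-chilled cells stained only at harvest, and cells pulsed with DARPin lacking miniSOG, would separate these effects.

You could conclude that accessible surface HER2 falls transiently after this treatment and largely recovers by 12 hours. Remember that the restained value includes leftover internal fluorescence, so it can overstate recovery, while restained minus unrestained measures unoccupied surface sites. A noncompeting HER2 antibody would give the surface total. The curves don't establish that the same receptors recycled, since 12 hours also allows new synthesis and delivery from internal stores. That claim would need a surface-biotin pulse-chase.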